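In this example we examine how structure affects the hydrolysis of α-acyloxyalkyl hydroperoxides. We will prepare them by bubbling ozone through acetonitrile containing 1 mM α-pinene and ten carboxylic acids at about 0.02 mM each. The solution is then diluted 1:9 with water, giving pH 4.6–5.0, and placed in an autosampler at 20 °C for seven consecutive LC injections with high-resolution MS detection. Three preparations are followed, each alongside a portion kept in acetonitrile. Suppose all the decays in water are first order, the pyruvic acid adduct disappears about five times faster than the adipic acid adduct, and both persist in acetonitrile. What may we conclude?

The comparison is made within one solution, so both adducts experience the same temperature, pH and solvent. A first-order rate constant comes from fractional signal loss, so their different yields and ionisation efficiencies cancel. Persistence in acetonitrile shows that the loss depends on the aqueous conditions and argues against simple thermal decay or instrument drift.

One concern is that other components of the mixture drive the breakdown. First-order behaviour alone cannot exclude this, since a reagent in excess would give the same form. After dilution, however, each acid is at most about 2 µM, and total pinene-derived products are roughly 0.1 mM or less, against about 50 M water. To compete with a decay taking around an hour, a leftover acid would need a rate constant of roughly 100 M⁻¹ s⁻¹, and the pooled peroxides several M⁻¹ s⁻¹. The first is implausible for carboxylic acid catalysis, and the second is high for largely un-ionised organic peroxides near pH 5. These species are also ten times more concentrated in the acetonitrile portion, where the adducts survive. A major contribution is therefore unlikely.

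The acids do help to set the pH, and hydrolysis can be sensitive to it. A spread of 0.4 units could change a hydroxide-dependent rate about 2.5-fold between preparations. Within each vial, though, both adducts share the same pH, so that spread cannot create the fivefold difference.

The reasonable conclusion is that both adducts decompose in water, consistent with hydrolysis, and that the acid-derived group strongly affects the rate. In 90% water at pH 4.6–5.0 and 20 °C, the pyruvic adduct has about one fifth the half-life of the adipic adduct. This fits its electron-withdrawing keto group making the ester more electrophilic and pyruvate a better leaving group, although the decays alone do not identify which bond breaks first.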